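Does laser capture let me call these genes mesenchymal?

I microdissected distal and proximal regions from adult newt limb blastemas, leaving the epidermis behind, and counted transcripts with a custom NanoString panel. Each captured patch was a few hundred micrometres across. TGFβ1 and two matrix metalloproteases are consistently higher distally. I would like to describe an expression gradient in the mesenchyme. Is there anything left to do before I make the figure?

Most people would normalize to reference genes, confirm that epidermal markers are low, and plot the gradient. Neither step accounts for the vessels inside each patch. Newt red cells keep their nuclei, contain TGFβ1 and metalloprotease transcripts, and clump in distal blastema vessels. More red cells per patch could create your gradient while the mesenchyme stays uniform.

Put whole blood through the same panel. If your targets appear, test microscopically verified, purified erythrocytes to exclude leukocytes. Then do the most informative experiment, which is in situ hybridization on neighboring sections. Mark vessel walls, identify erythrocytes, control for autofluorescence, and ask whether the gradient persists in mesenchymal cells outside vessels.

You can also add an adult globin probe. Dividing the target-to-globin count ratio in erythrocytes by that in a patch approximates their share of its signal. This is unvalidated and assumes that local and circulating red cells match.

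Labs have not all seen the same thing, so your own slides must settle it. Until then, label the figure as regional enrichment, with erythrocytes and resident cells both possible sources.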